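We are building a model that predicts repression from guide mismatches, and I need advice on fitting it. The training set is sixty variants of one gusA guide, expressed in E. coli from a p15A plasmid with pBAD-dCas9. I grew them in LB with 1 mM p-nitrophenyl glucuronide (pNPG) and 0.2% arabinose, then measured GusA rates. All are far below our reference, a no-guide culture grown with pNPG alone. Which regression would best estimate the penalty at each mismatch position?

A model fitted now could wrongly conclude that nearly every mismatch is tolerated. Arabinose at 0.2% depresses GusA on its own, probably by catabolite repression, and your reference never received it. Renormalizing to an arabinose-treated reference cannot recover differences lost near background.

Collect the training data again without arabinose. Uninduced pBAD can make enough dCas9 for a good guide to cut activity about 100-fold.

Try the perfectly matched guide and the no-guide strain first. Dilute them 1:50 into selective LB with 1 mM pNPG and no added sugar, and include a no-guide culture lacking pNPG. After three hours at 37°C, wash, record OD600, permeabilize, and measure linear hydrolysis rates per OD600. Look for roughly 100-fold induction in the control, mostly reversed by the matched guide. Leakage varies, so if repression is poor, introduce very small arabinose doses that leave the control intact.

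Then remeasure all sixty variants in replicate. Fit log(induced control activity / variant activity) against mismatch position, starting with ridge regression, and test the predictions on variants withheld from fitting.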